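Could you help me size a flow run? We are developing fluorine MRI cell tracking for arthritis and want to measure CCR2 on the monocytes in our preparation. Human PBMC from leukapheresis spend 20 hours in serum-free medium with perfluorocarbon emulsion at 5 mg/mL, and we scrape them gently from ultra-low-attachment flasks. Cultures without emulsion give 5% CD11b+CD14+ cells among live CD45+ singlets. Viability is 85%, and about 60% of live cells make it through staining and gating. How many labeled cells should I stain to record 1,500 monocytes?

Stain about 1.2 million cells per tube. Your 5% figure suggests that 30,000 live events would do, but overnight perfluorocarbon labeling can lower the measured monocyte fraction roughly tenfold or more, even with your flasks and scraping. A fourfold margin could still leave you well short.

1. Confirm each donor's baseline in unlabeled cells cultured and harvested identically.
2. Expect only 6–12% of that frequency after labeling, which for you means 0.3–0.6%.
3. Size the run a little more cautiously, using live events = target / (baseline fraction × 0.05). You need 1,500 / (0.05 × 0.05), or 600,000.
4. Divide by 0.85 and by 0.60 to reach about 1.2 million cells. Set the cytometer to stop at 1,500 monocytes.
5. Pilot labeled and unlabeled flasks from several donors, including any transport delay. The evidence for the size of the drop is thin, so replace the 0.05 planning factor with a value just below your lowest labeled-to-unlabeled ratio.

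Make monocyte recovery a separate quality check, because viability and label uptake can both look excellent while this population shrinks. Compare absolute monocyte yields between the paired flasks. Inspect the harvested plastic, rinse it with cold EDTA, and stain whatever comes off. Also include CD64 with HLA-DR so that you can recognize monocytes without CD14.

Monocytes left in the flask point to adherence, whereas normal numbers with dim CD14 point to marker loss. Neither explanation is established, and there is no validated harvesting fix. If cells are physically missing, the longer run will make your CCR2 measurement more precise, but the monocytes it describes may differ from those you lost.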